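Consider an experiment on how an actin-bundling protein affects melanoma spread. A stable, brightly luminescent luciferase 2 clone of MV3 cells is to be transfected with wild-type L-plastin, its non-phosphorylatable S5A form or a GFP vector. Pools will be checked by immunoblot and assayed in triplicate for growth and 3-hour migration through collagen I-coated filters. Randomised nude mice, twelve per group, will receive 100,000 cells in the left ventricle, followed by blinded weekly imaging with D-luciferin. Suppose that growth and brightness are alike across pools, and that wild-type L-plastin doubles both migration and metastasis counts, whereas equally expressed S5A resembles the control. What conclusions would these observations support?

You might wonder whether such a bright reporter burdens the cells enough to alter their spread. Luciferase turns over slowly and consumes ATP for light only while luciferin is present, roughly an hour or so each week, or about 1% of the experiment. Making the protein is a continuous cost, but all three pools inherit it from the same clone. To produce your result, that burden would have to differ enough to cause a twofold effect, yet brightness and growth are alike.

Extra proliferation is an equally poor explanation. With a doubling time of roughly a day, cell numbers rise only about 9% during the three-hour assay, far short of a doubling. Similar growth and light output also argue against wild-type lesions simply being easier to see.

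You can conclude that wild-type L-plastin enhances MV3 migration and metastatic colonisation, and that both gains require serine 5. Since S5A is equally expressed, this strongly supports a role for phosphorylation at that site. The conclusion covers the steps after entry into the circulation, because cardiac injection bypasses escape from a primary tumour. Increased migration is a plausible contributor to the extra metastases, although the parallel results do not prove that link.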